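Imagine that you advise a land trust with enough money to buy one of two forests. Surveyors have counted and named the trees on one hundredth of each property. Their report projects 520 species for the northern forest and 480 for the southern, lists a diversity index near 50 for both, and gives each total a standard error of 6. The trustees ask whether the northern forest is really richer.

Notice that six is about √(0.69α). That betrays Fisher's variance, which saturates at α ln 2 and forgets how little was surveyed. Recompute each total S from its observed species s, trees n, surveyed area a and property area A:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x),

with U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω). Add the two variances and take the square root. The forty-species gap has a standard error near thirty, so even granting logseries abundances, neither forest is demonstrably richer.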